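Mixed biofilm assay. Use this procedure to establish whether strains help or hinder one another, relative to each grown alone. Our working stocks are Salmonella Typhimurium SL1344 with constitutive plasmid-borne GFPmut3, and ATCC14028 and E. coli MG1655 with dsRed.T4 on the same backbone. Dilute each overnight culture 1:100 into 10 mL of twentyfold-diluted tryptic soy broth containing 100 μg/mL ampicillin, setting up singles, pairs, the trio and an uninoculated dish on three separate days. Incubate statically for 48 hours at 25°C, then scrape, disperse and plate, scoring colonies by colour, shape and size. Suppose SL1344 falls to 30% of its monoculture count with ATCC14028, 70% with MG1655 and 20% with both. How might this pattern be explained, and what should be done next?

Each strain starts at the same dilution alone and in mixture, so a fall in SL1344 is not built into its inoculum. It is also the only green strain, so its count does not depend on distinguishing the two red ones.

Unequal costs of GFPmut3 and dsRed.T4 could distort the competition. However, the backbone is shared, and each strain is compared with its own labelled monoculture. A growth difference of a few percent over roughly five to ten generations could shift the proportions modestly, but is unlikely to produce a threefold to fivefold fall. Both competitors also carry the same red protein, so colour is a poor explanation for their different effects.

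Plasmid loss could hide SL1344 colonies once β-lactamase has cleared the ampicillin. Most cells would have to lose the plasmid specifically in mixtures, which is unlikely over so few generations and would show as nonfluorescent colonies on nonselective plates.

The likeliest reading is that both strains hinder SL1344, with ATCC14028 the stronger competitor. Another Typhimurium strain should overlap more closely than E. coli in its use of scarce nutrients and attachment sites. Equal sharing of a fixed biofilm capacity would give about 50% in a pair and 33% in the trio, so reductions of this order need not imply killing. The trio's 20% is close to the product of the pairwise effects, 0.30 × 0.70 = 0.21, and needs no special three-way interaction. The next step is to compare each partner's counts, and the totals, with the monocultures. If the partners also fall, competition is mutual, whereas a rise means that they benefit at SL1344's expense. Planktonic counts, added nutrients and nutrient-replenished spent medium can then help separate surface exclusion, resource competition and secreted inhibitors.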